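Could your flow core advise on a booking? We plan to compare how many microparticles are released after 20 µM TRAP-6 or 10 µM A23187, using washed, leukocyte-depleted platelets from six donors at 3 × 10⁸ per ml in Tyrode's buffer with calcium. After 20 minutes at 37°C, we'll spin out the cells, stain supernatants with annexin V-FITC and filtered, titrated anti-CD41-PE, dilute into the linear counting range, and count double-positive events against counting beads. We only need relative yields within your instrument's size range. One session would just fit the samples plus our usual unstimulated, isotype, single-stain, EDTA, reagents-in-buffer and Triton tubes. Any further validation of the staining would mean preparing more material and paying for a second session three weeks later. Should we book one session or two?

I need to know whether anything could distort the comparison between agonists while passing all the planned controls. Antibody aggregates or calcium precipitates could look like particles, but the antibody is filtered and titrated, reagents in buffer will show that background, and Triton will test whether the events are membranous. Annexin binding needs calcium, which is present, and EDTA defines its negative. Isotype and single-stain tubes cover nonspecific binding and spillover.

Coincidence would worry me more, because ionophore will probably release many more particles than TRAP-6, and counting several as one would compress the difference. But the samples are being diluted into the linear range, which addresses exactly that. Could A23187 itself add fluorescence? It is excited mainly in the ultraviolet, so it is an unlikely source of events positive for both FITC and PE after dilution.

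Then I wonder whether the counted events really are platelet microparticles. Washing and leukocyte depletion remove most competing sources, and CD41 establishes platelet origin. Residual activated platelets could carry both labels and dissolve in Triton, but the spin and the usual size gate address those, and more staining validation would not improve that separation.

That leaves vesicles that are too small to detect or that don't bind annexin. Their share could differ between agonists, which would matter for a claim about total release. Here the quantity wanted is the relative yield of double-positive events within the instrument's range, with each donor providing both treatments and unstimulated tubes giving the baseline. I can't identify an open question about that measurement which fresh material three weeks later would settle.

I'm confident the existing controls are sufficient, so I would book one session and run it as planned.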